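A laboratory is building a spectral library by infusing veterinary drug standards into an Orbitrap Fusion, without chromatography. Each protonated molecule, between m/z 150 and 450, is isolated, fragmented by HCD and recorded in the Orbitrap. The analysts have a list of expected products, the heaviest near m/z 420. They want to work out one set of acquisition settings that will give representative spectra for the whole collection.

A peak's height depends on how many ions form and what fraction is detected. Collision energy governs formation. On the Fusion, detection also depends on the scan's first mass, F, probably because a wide range is not transmitted evenly. Signal weakens beyond about 5F, well short of the familiar 15F.

A fragment at m/z M therefore needs, approximately,

F ≤ M ≤ 5F.

Rearranging for the heaviest product gives F ≥ 420/5 = 84, so begin near 85. The habitual Q Exactive value of 50 would cover only up to about 250, distorting the larger drugs' entries.

The left inequality gives the price, which is everything below 85. Collect those ions in a second scan from 50 for precursors under 250.

The factor of five is empirical, thinly supported and not seen in every laboratory. Test it by infusing small, medium and large drugs at F = 50, 70, 85 and 100, holding energy and filling constant. Formation is then unchanged, so gains in absolute heavy-ion intensity reflect detection. Adopt the lowest F that retains the required ions, and only then optimize energy.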